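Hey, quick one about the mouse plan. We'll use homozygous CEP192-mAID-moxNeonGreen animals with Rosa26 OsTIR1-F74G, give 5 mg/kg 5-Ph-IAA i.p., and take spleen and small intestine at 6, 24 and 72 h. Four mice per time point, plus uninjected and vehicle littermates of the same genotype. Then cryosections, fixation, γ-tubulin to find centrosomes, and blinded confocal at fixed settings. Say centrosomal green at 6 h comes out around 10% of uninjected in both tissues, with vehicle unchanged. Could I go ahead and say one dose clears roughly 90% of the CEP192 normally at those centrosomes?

On its face, yes. The mice are homozygous, so all their CEP192 carries the tag, and γ-tubulin lets you find centrosomes without relying on the green. A fall to 10% after background subtraction, with vehicle unchanged, reads as about 90% removal.

What could undo that is the word "normally". Your uninjected mice also express OsTIR1, so any degradation without inducer would already have lowered your baseline. But F74G is used precisely because it has very little of that activity, and a leak would hardly move your number. Suppose, generously, that the controls had already lost 20%. Treated centrosomes would then hold 8% of the normal amount, making the total loss 92%. Even with half gone beforehand it would be 95%, and the dose would still have removed 90% of what was there. Your same-genotype littermates are the right comparison for what the injection does.

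So the claim holds. You can say that one 5 mg/kg dose removes roughly 90% of centrosomal CEP192 in spleen and small intestine by 6 h.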